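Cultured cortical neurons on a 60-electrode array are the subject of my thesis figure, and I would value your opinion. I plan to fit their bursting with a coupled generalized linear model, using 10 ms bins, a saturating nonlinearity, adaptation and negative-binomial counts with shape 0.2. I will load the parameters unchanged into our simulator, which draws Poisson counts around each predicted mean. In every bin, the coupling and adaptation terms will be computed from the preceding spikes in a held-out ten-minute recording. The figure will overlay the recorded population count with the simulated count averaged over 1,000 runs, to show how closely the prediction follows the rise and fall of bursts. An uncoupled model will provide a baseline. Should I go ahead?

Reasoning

The first thing to examine is that you fit with one count distribution and simulate with another. A negative binomial with shape 0.2 has a variance equal to the mean plus five times the mean squared, whereas Poisson variance equals the mean. At a predicted count of one, that is six against one, so your simulator discards a great deal of variability.

Whether that matters depends on where the simulated spikes go next. If they fed back into coupling and adaptation, the missing large counts could change how bursts ignite and end. In your plan, though, those terms always come from the recording. Each bin's predicted mean is fixed before anything is drawn, and no draw affects a later bin. Both distributions therefore give the same expected count, and summing over electrodes preserves that equality. Your figure shows only this average, so the lost variance does not bias it.

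Some sampling noise will remain after averaging. For a predicted population count of 100, a single Poisson run has a standard deviation of 10, and averaging 1,000 runs reduces that to about 0.3. This would be barely visible against the burst itself.

The recorded history also brings information about ongoing bursts into the prediction, so I considered whether the agreement would be circular. You use only preceding spikes, and the recording was held out from fitting, so the count being predicted never informs its own prediction. It is a legitimate forecast one 10 ms bin ahead. Simple persistence will explain some of the tracking, but an uncoupled model can also exploit each electrode's own history, which makes it a suitable baseline for seeing what coupling adds.

I am confident that you can go ahead as planned. Your aim is to show how closely the prediction follows the rise and fall of recorded bursts, and for that purpose the Poisson simulator gives the same expected curve as a negative-binomial one would.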